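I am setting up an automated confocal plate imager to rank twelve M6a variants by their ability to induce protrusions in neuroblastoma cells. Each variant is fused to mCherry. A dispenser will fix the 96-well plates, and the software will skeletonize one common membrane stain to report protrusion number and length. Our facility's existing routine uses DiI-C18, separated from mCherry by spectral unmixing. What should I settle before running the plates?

Settle the segmentation channel first. Software can only follow labeled membrane, and DiI may stop short of the ends of M6a tubules or miss them entirely. Your strongest variants could therefore lose the most signal and resemble weak ones.

The simplest solution is to skeletonize mCherry, with control wells expressing an mCherry-tagged, non-tubulating surface protein. If the software requires a common stain, keep those controls and use NBD-C6-sphingomyelin, which fills tubules more fully. After 30–60 minutes in 4% paraformaldehyde, apply it at 5 µM in PBS for 1–3 hours at room temperature, then rinse gently without detergent.

Support for this dye is only qualitative, so trace pilot cells separately in each channel. Divide stain counts by tag counts, and stained lengths by tagged lengths for matched tubules. Change or optimize the label if either ratio is below one by more than repeat-tracing error.

Also image mCherry in variant and control wells before and after dispensing fixative, which can destroy protrusions in both channels at once. If counts or lengths decline, run the screen live.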